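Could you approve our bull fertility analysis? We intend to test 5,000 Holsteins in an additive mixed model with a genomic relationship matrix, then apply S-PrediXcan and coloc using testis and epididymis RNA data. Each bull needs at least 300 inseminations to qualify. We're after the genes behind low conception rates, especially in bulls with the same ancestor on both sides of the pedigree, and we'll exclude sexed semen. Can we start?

Large half-sib families would be most reviewers' concern, but your relationship matrix handles them.

My hesitation is that the test expects a graded response, while the biology may be all or nothing. A model that predicts half an effect in a large, unaffected middle group loses much of its power. Shared ancestry makes bulls homozygous, so your targets may well be recessive, with healthy carriers as that middle group. For a fully recessive allele at 25% frequency, expect to lose about 60% of the chi-square. Coloc could then see a splicing signal with no fertility signal to match.

Before starting, add a scan for each homozygote against the other two genotypes. Retain the better result at every variant, with effects signed for the alternate allele. If this raises the peaks, supply those recessive statistics, unthresholded, to both programs, even though your RNA models were trained on dosage. Keep additive statistics for loci they fit better. The combination is workable, but its calibration is untested, so look for inflation away from the peaks. Then require PP.H4 above 0.8 in windows of about ±5 Mb, and confirm that conditioning on the best colocalized variant removes the peak.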